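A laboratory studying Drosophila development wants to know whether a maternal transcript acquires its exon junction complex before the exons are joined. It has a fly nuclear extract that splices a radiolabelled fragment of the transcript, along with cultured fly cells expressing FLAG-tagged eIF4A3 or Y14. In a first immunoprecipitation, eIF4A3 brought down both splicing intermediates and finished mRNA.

Start from what can hold an RNA on the beads. Recruited eIF4A3 can be attached loosely, probably through spliceosomal proteins. Deposited eIF4A3 has closed around the RNA with ATP and been locked by MAGOH–Y14. A mild pulldown therefore measures recruitment plus deposition plus background.

Adding 1% Empigen BB removes the first term while the locked complex survives, and a tag-only control lets you subtract the third. Because the assembly stays together, Y14 also retrieves the RNA, although it binds indirectly. No crosslinking is needed. The procedure follows from this.

1. Make the normal substrate and a 3′ splice-site mutant that stalls before ligation. Make each also with a first exon of about 15 nucleotides, which lacks the deposition site 20–24 nucleotides upstream of the junction. Include an intronless RNA.
2. Add extract containing FLAG-eIF4A3, FLAG-Y14 or the tag alone, then splice for about two hours. Baits added afterwards barely exchange in.
3. Divide each reaction. Immunoprecipitate half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. For the remainder, include 1% Empigen during binding and every wash.
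4. Digest with proteinase K, extract the RNA and run it beside about 12% of the input.
5. For each band, calculate recovery = [(pulldown − tag-only background) / input signal] × input fraction loaded.

Deposition before ligation is indicated if both baits retain stalled RNA with a full first exon in Empigen. Its short-exon counterpart should appear only with eIF4A3 in mild buffer. Short-exon mRNA and intronless RNA should remain near background throughout.

The supporting evidence is qualitative and comes from one substrate family in human extracts. Check that both fly baits retain normal spliced mRNA, and compare the halves to measure losses, before trusting a negative result. Resistance shows stable assembly without proving direct RNA contact, and mutants or later-joining factors need their own tests.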